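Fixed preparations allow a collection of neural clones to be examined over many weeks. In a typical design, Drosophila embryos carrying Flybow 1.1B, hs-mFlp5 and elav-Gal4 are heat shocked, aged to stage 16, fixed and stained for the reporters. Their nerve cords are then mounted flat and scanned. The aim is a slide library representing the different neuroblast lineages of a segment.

The library's coverage depends chiefly on when heat is applied. Recombination seems to follow neuroblast delamination, often coming after the first division, so a single early treatment underrepresents neuroblasts that emerge late. Prepare separate batches, shocking one at stages 5–8 for early lineages and another at stage 11 for late lineages. In either batch, expect many clones to lack their first-born cells, which stronger staining cannot restore to the clone. Because this timing is deduced from clone composition, verify coverage by comparing both batches with dye-labeled reference lineages.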